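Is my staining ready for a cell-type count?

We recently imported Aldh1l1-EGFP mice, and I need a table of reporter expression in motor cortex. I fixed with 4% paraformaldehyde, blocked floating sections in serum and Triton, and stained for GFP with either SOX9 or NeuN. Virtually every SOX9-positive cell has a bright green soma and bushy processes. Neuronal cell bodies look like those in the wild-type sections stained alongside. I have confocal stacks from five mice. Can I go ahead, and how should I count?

Yes, you can count the stacks you have.

The result that should make you pause in aldehyde-fixed brain is strong neuronal GFP staining with weak or missing astrocytes. Fixation probably masks epitopes, and dim cells with fine processes can slip below detection, making broad expression look neuronal. In that situation, you would warm sections to 80°C for 15 minutes in 0.1 M Tris at pH 8.0 with 50 mM glycine, before blocking, and compare them with untreated adjacent sections.

However, virtually all your SOX9-positive cells are already bright. There is no missing astrocyte population for heating to recover, so the routine workflow is appropriate.

1. Check that reporter and wild-type images share acquisition settings, since their intensities must be comparable.
2. Sample the same cortical layers in each mouse, choosing fields by position so that attractive patches are not favored.
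3. Fix the GFP cutoff from your wild-type sections before scoring. They capture both autofluorescence and nonspecific antibody binding.
4. Turn off the green channel and mark the SOX9-positive or NeuN-positive cells. This keeps the denominator independent of reporter brightness.
5. Restore GFP and inspect each soma plane by plane. Take the most care here, because astrocytic processes wrap around neurons, and a maximum projection can make a negative neuron look green.
6. For each marker, divide the cells positive for both that marker and GFP by all cells carrying the marker.
7. Calculate the fractions separately for each mouse, then give their mean and spread. The animal is your independent replicate.

If the counts match your impression, report that detectable GFP labels nearly all astrocytes and few or no neurons in motor cortex.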